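Right amount, right place, right partner: skim those results for a protein engineered to resist cutting, and you might declare it functional. Yet mice with both basic residues at the cut site replaced can pass all three checks and resemble animals lacking the protein altogether. The reason is unsettled, but meeting a few prerequisites clearly leaves room to fail at the job.

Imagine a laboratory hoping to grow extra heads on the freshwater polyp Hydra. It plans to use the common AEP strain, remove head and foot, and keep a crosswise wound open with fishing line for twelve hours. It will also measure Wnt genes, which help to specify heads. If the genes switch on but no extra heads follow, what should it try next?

Here again a prerequisite is available as evidence of success, and it can be satisfied while something downstream fails. Active Wnt genes, like that correctly positioned protein, make matters look better than they are, and could prompt weeks of trials with thicker line.

The remedy comes from knowing the animals. The strains Basel and 105 grow extra heads after this treatment, and AEP does not, though Wnt genes rise in all three. The laboratory should repeat its procedure with Basel beside AEP and count misplaced tentacles four days later. If it wants a head at the foot end, it must also deal with the regenerating mouth end, which probably suppresses a rival. For that, it should thread Basel lengthwise for twelve hours and then cut away the half on the mouth side.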